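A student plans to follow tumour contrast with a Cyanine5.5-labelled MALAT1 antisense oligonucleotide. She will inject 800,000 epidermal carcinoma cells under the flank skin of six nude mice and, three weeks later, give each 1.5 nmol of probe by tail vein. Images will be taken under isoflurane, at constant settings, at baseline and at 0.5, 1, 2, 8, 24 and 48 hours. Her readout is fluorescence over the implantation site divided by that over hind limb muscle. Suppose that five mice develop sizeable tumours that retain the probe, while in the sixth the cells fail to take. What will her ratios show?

The ratio rises when the implantation site holds more dye than muscle does. Sizeable tumours provide leaky vessels and a mass of tissue that retains probe while muscle clears. Where the cells fail to take, she is imaging ordinary skin and body wall.

Could the earlier injection or the flank position create contrast anyway? A needle track and a small inoculum of dead cells should have resolved after three weeks, leaving little inflammation to trap probe. Flank and limb differ somewhat in thickness and underlying organs, which can shift the ratio modestly, especially early in clearance. However, all six mice share that anatomy, and it is unlikely to rival a sizeable, probe-retaining tumour just beneath the skin.

All six should therefore start near 1 at baseline. The five tumour-bearing mice will rise clearly above 1 over the first hours and keep their contrast at later times, even as absolute brightness fades. The sixth will stay near 1, with no comparable sustained rise.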